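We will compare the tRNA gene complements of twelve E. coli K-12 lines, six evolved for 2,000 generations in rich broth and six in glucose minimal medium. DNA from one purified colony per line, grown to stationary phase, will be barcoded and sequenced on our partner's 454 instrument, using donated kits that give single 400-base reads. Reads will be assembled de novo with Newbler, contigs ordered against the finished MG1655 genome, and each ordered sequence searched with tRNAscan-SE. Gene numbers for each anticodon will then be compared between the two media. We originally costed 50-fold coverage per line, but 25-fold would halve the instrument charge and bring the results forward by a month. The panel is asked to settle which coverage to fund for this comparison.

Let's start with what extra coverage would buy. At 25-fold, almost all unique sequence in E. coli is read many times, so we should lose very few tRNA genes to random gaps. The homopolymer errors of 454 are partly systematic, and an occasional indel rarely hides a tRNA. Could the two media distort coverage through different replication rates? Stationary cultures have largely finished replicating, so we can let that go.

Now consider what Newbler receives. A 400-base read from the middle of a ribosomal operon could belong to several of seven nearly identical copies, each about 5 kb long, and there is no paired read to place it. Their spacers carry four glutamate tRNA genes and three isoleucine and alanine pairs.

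Other tRNA genes lie in tandem arrays that can also outrun a read. What reaches tRNAscan-SE from such places? Contigs break at repeats, and a short repeat contig with no unique position may never enter the ordered sequence. We cannot count on keeping even one copy, and at 50-fold the reads are just as short.

Read length warns us of the loss but does not give its extent, which has been measured for this kind of pipeline, though only in limited experiments. Arrays that break contigs tend to vanish whole, most operon tRNAs go too, and only about half of K-12's 86 genes remain, whatever the depth. Since recombination between repeats is a likely way for gene numbers to change, we would be blind where differences are most plausible. Comparing one ordered assembly with MG1655 at those loci would show the gaps.

So we should fund neither option as written. We should buy 25-fold on condition that counts come from reads mapped to MG1655, with depth pooled across identical copies. A 10 kb segment would receive about 625 reads, making a duplication obvious. Single-gene changes are harder to see by depth, so part of the saving should pay for locus-specific PCR across the tandem arrays and operon spacers in all twelve lines, sequencing any ambiguous products.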